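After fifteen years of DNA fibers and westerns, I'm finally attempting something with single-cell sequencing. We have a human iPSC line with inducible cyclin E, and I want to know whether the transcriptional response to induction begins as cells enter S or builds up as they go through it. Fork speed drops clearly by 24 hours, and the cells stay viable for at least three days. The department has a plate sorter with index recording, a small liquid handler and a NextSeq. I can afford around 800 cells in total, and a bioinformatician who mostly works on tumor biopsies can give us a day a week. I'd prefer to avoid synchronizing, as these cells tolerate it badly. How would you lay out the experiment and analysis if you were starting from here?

I would index sort unsynchronized, Hoechst-stained cells and use Smart-seq3, so DNA content places each cell in S. That independent measure matters because cyclin E perturbs the genes used for computational staging.

First run an EdU and DNA content flow time course to choose the earliest time with clear induction. Then sequence roughly 250 cells each from uninduced, early (perhaps 6 to 8 hours) and 24-hour cultures, split across three independent inductions. Gate for about 25% G1, 60% spread across S and 15% G2/M. Mix conditions on every plate, aim for 500,000 reads per cell, and spend the remaining 50 cells on a library pilot first. Check inducer effects in parental cells by qPCR.

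Your bioinformatician can use zUMIs, sum counts by replicate, condition and DNA bin, and test the condition by bin interaction in edgeR. Ask them to keep the DNA bins even if Seurat calls many S cells G1. That label only means that neither the S nor the G2/M score was positive, and the default tumor markers may fit iPSCs poorly. Plot a few preselected scores, such as p53 and E2F targets, against DNA content. An entry response should appear as a step over controls in early S, and accumulation as a widening gap. The early sample helps separate these from damage inherited from the previous cycle.

Hoechst cannot distinguish late G1 from very early S, so sample that boundary generously. If the library pilot disappoints, bulk RNA-seq on the same gates still addresses your question.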